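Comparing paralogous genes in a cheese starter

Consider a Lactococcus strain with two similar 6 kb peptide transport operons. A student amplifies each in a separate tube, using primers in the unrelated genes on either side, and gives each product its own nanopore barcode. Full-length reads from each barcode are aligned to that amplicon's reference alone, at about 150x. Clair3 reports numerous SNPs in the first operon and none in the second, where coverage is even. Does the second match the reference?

Yes, subject to the routine quality checks for any amplicon. An empty call list becomes misleading when reads from two long, variant-dense copies are mapped together, as in whole-genome sequencing. Some can settle on the wrong copy and dilute a true allele until the caller omits it, with no change in depth. Such data need allele counts and reconstruction of each copy before identity can be claimed.

Here the operons were separated before sequencing. Primers in unique neighbouring genes selected one locus per tube, the barcodes preserved that separation, and each alignment offered only one destination. The many SNPs in the first operon therefore have no bearing on the pileup of the second.

The student should proceed in the ordinary way. She confirms that the product has the expected size, trims the primer sequences, and checks that good-quality reads cover the whole operon and that no candidate variants were merely filtered out. She then reports that the second operon matches the reference between the primers and lists the SNPs in the first. Neither assembly nor a second caller is needed.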